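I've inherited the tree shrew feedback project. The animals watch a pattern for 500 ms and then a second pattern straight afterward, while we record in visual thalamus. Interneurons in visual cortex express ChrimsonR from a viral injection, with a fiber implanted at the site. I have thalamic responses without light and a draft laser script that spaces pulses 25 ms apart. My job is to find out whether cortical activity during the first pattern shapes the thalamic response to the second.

I need cortex working again for the second pattern, or I'll simply be measuring the loss of ongoing feedback. The script's spacing looks sensible beside opsin closing and GABA-A decay, but the circuit can stay suppressed much longer than either. I can't count on a ramp to cure that.

I'll try 100 ms spacing first, using 2 ms flashes at 635 nm and 2 mW out of the cable. That is a thinly supported mouse setting, so I need optrode recordings from awake shrews at the same stage of expression.

I'll run half-second trains at 5, 10, 20 and 40 Hz, around 20 apiece, with 4 s before and several seconds after. For cells that are inhibited, I'll divide train firing by baseline firing and subtract the result from one. I'll also look at escape spikes, rebound and how long baseline takes to return.

I want the slowest rate that scores close to one and releases cortex promptly. A long tail means slowing down, and escape means speeding up. If I can't avoid both, I'll change power and flash duration.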